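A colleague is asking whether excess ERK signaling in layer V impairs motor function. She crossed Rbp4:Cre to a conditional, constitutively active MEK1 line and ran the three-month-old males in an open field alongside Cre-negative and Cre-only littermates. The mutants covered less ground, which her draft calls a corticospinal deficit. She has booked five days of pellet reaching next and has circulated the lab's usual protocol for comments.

Most people would ration chow to hold the mice at 90% of starting weight or above, and trust the littermates to isolate the cortical effect. Both choices fail here because Rbp4:Cre also recombines in liver. Active MEK1 enlarges that organ, and even mild rationing can make these mutants ill or kill them. A heavy liver could conceal wasting, and neither control group shares the abnormality. How often deaths occur, and exactly why, remains unknown.

I recommend these revisions.

1. Examine a few three-month-old mutants and littermates first. Divide liver weight by body weight, and test the liver for recombination.
2. Leave the cohort on unrestricted chow. Provide sucrose pellets at home for a week or more, followed by two days of chamber habituation and two of shaping.
3. Take food away for only 2-4 hours ahead of each day's single 5-minute session, then return it. The short session keeps motivation high. Controls get the same schedule.
4. Try two hours first, moving toward four only if healthy animals reach too little. Assess body condition every day. At any sign of illness, end fasting and consult the veterinarian. Necropsy any mouse that dies. Run a fresh pilot before adding females or extending training.
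5. Require 20 or more reaches during shaping, and calculate success as successful reaches over attempts. Compare attempts and exclusions by genotype, and verify that controls improve.
6. Replace "corticospinal deficit" with "lower spontaneous activity, possibly related to liver pathology." Liver disease can reduce locomotion while largely sparing motor learning, though that explanation is untested in this cross. Compare with rotarod performance and with another driver covering layer V, such as Nex:Cre. Normal results there would weaken a cortical account without ruling it out.

To assign the effect to layer V, she needs a brain-restricted manipulation, such as a locally injected Cre-dependent virus.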